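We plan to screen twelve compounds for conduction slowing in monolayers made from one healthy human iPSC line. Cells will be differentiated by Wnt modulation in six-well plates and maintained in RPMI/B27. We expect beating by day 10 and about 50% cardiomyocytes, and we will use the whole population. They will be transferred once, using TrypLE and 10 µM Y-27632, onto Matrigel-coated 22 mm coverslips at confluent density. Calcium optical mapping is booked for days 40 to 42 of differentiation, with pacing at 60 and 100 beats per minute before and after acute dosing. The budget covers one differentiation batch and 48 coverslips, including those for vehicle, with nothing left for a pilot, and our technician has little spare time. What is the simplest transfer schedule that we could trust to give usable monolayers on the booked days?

The usual schedule would be to replate about a week before mapping, around day 33. That works well for purified or previously replated cardiomyocytes, but it depends on the cells coming apart gently and then reconnecting. Yours would have spent a month undisturbed, with half the population being non-myocytes, many capable of laying down collagen that TrypLE digests poorly.

A late transfer therefore risks clumps, myocyte loss and patchy coupling. Y-27632 helps survival but cannot free cells from matrix. The coverslips might beat yet fail to conduct a uniform wave, and you would find out too late to recover.

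Transferring soon after beating starts avoids much of this, since young cardiomyocytes dissociate readily and have weeks to rebuild junctions. The question is whether four weeks on glass creates a worse problem.

Non-myocytes could overgrow, but confluent seeding and serum-free medium should restrain them, and they would also multiply in the original wells. Immaturity is not an objection, because the cells are the same age at mapping either way. Spontaneous beating could outrun pacing at 60 per minute, but a later transfer would not reliably prevent that. Detachment is the real concern, as contracting sheets can peel from Matrigel-coated glass. Early transfer also means feeding 48 coverslips for longer, although that is routine work.

A compromise around day 25 would save some feeding, but would accept much of the dissociation risk while still leaving over two weeks on glass. With one batch, I would rather risk losing some coverslips to peeling than all of them to a poor harvest.

Transfer once at about day 14, with days 12 to 15 acceptable. Seed at confluence by viable count, remove Y-27632 after 24 hours, and feed with RPMI/B27 three times a week until mapping on days 40 to 42. I expect most coverslips to conduct continuously, though without a pilot in this line I am only moderately confident. As the one precaution, change the medium gently at the well wall, keeping the sheets covered so that their edges are less likely to lift.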